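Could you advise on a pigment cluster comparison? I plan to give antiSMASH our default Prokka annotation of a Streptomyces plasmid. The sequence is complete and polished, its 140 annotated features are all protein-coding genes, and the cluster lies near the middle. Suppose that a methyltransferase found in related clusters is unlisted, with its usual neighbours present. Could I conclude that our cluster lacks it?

You would be inferring absence from a list that software has filtered, and a rigid filter can remove real entries for being atypical. Here the relevant rule is that Prokka drops coding sequences overlapping a predicted RNA. Even a dubious antisense tRNA can thus hide an enzyme from antiSMASH, which is why unannotated DNA is often the better input.

That rule needs an RNA prediction to act on, however, and the RNA stays in the output after displacing the gene. Every feature on your plasmid is protein-coding, so nothing there was lost this way.

Go ahead with the Prokka file and keep your locus tags. Compare by protein similarity and gene order as usual, and if the result is as you describe, report that this cluster has no recognisable intact copy of the methyltransferase.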